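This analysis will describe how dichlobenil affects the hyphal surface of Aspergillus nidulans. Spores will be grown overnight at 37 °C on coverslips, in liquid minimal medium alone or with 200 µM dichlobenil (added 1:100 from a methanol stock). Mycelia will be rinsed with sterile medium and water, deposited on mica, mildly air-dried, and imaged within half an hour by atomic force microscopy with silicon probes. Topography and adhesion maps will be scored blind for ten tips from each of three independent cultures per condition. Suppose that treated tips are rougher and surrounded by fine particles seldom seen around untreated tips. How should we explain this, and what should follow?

My first thought is that a disturbed wall could become rough and shed material. But I need to list what differs between these cultures, and the treated ones receive both dichlobenil and 1% methanol, while the controls receive neither.

That is about 250 mM methanol, present throughout germination and growth. Aspergillus can grow in it, but growth is a much coarser test than atomic force microscopy. A modest change in membrane behaviour or secretion could leave nanoscale deposits once a tip is rinsed and dried. I can't assume the solvent contribution is small on that scale, and blind scoring won't separate it.

I also wonder whether the particles are drug. At 200 µM, dichlobenil is about 34 mg/L, against a room-temperature water solubility of roughly 20 mg/L. Incubation at 37 °C and rinsing make persistent precipitate less likely, though some could cling to mycelium. Drying artefacts alone worry me less, since both groups are handled alike.

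I would therefore conclude that dichlobenil in methanol alters the surface, without yet attributing the roughness or particles to the drug, or calling them evidence of inhibited cellulose synthesis. Separating the causes takes a test. I'd repeat with untreated, 1% methanol and drug cultures side by side, plus cell-free drug medium processed similarly. Particles with methanol alone would implicate the solvent, and particles without cells would indicate precipitation. Only changes beyond those controls belong to dichlobenil, and I'd follow those with a dose series at constant, lower methanol and an analysis of wall composition.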